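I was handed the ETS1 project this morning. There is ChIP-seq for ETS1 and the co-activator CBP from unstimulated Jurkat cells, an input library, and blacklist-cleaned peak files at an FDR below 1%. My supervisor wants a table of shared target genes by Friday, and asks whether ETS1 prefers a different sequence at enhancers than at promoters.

I could annotate everything now, but that 1% says little about what would survive another ChIP. Both proteins occupy open chromatin, and a quarter or more of my peaks could lie outside it. Those would be mostly distal and mostly unconfirmable, so an apparent enhancer motif difference might just be contamination.

What I need first is a DNase map, and primary T cells will do if I cannot get Jurkat. For both proteins, I'll keep only peaks whose top 250 bp directly overlaps a sensitive region, parking the others in a separate file.

I'll compare the overlap with 1,000 size-matched random sets from input positions and log promoter and distal losses. If most peaks vanish, I'll suspect the antibody or map.

This will cost some real sites, and the rule rests on little direct testing. I'll therefore order primers for a dozen random regions each from kept peaks, parked peaks and open regions lacking peaks, for two independent ChIPs. If parked peaks often reach twofold over negative controls, I'll reconsider. Gene assignment and the two motif searches will use the kept set.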